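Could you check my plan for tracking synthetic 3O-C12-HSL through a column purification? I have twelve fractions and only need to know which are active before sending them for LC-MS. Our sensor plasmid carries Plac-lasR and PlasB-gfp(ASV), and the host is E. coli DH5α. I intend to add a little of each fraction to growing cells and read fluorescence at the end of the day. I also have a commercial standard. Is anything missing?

Most people would simply compare each fraction with a blank and a standard, and that is right here.

The concern with this plasmid arises in lasR-deleted *Pseudomonas aeruginosa*, where Plac-lasR can supply no detectable receptor activity. There you would keep chromosomal lasR in a ΔlasI host unless complementation had been shown. That evidence is limited and labs differ, so each pairing needs checking. Your host is *E. coli*, where the lac promoter works, and your standard provides the check.

1. Evaporate the solvent from an aliquot of each fraction and add uninduced exponential cells.
2. Include an evaporated solvent blank and tenfold steps of standard from 1 nM to 10 µM, since sensitivity varies between setups.
3. Read fluorescence and optical density after about six hours.
4. Subtract the medium readings, divide fluorescence by density, and send fractions clearly above the blank for LC-MS.

GFP(ASV) can linger for hours in *P. aeruginosa*, but your yes-or-no endpoint needs no decay measurement. Go ahead with the strain you have.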